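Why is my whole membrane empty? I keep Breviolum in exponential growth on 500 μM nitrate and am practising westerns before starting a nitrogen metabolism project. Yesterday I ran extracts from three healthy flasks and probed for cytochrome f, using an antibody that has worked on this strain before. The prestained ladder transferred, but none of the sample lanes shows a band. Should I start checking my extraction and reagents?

Yes, troubleshoot as usual. Steady growth on nitrate can explain an empty lane when the target is nitrate reductase, which in these algae often shows clearly only in the hours after starved cells receive nitrate in the light. You probed for cytochrome f, however, and healthy photosynthesizing cells should contain plenty of it. Your blank therefore points to a technical fault, and the cultures can stay as they are. Confirm under a microscope that the cells broke, stain the membrane for total protein, and repeat with fresh antibody dilutions and detection reagent.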